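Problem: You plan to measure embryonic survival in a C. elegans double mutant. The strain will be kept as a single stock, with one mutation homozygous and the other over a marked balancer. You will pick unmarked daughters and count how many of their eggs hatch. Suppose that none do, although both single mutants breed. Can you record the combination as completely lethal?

The usual response is to count more eggs and credit the zero to the genotype, but every extra egg traces back to the same stock. Parentage can matter even after the balancer is gone. Both mus-81; him-6 and slx-1; him-6 leave no viable progeny when taken from nT1 stocks, whereas from hT2 stocks they hatch at about 15–20% and can be propagated. My own suspicion falls on nT1 itself, although the stocks' backgrounds could also account for it.

Your zero may be genuine. To find out, outcross the strain and genotype the offspring of balancer-free heterozygotes to recover double homozygotes. Count hatching in about ten whole broods, with homozygotes from the old stock alongside, and follow any larvae to see whether they grow and breed. If rebuilding requires a balancer, try a different one, such as hT2 if it covers either locus.

For now, record the zero with the name of the stock and its balancer. Enter "completely lethal" only if both routes give zero, and switch to the rebuilt line if it breeds.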